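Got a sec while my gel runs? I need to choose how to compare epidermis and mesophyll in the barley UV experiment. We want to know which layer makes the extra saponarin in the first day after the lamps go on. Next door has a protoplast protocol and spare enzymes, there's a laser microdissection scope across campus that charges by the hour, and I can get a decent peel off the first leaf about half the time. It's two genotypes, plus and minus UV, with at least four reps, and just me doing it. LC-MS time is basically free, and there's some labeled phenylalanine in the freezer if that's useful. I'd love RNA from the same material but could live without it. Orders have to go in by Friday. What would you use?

I'd use peels plus labeled phenylalanine. Protoplasting takes hours and stresses the cells, and microdissection is too slow for one person.

- Sow three times what you need and pool about five good peels per replicate.
- Feed whole cut leaves roughly 1 mM label from lamps on, sampling at 6 and 24 hours. Include an earlier point if you can, since transport can blur where saponarin was made. Measure labeled phenylalanine in each fraction to check for uneven delivery.
- Peel only at harvest, since incubated peels might lose their saponarin and falsely look inactive. Freeze the peel, the remainder and an intact leaf immediately. The remainder still carries one epidermis, so call it mesophyll-enriched, and make sure the side you peel faces the UV.
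- Split the frozen powder for RNA, since chalcone synthase expression helps locate synthesis and Rubisco transcripts reveal contamination.

Pilot the feeding before Friday, and order a saponarin standard, a low-input RNA kit and primers.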